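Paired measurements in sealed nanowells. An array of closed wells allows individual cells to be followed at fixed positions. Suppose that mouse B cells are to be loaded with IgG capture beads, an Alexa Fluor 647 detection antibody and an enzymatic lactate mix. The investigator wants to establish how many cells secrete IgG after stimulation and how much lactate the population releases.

The customary analysis divides bead fluorescence by well fluorescence and rejects dim wells, but the ratio can hide dye loss and rejection can bias the sample. In droplets containing mouse splenic B cells and Sigma MAK064, A647 fades in around 10–60% of those occupied. Their IgG becomes unmeasurable, and rejecting them favours cells releasing less lactate. Nanowells should be checked for the same behaviour.

Prepare arrays with cells and kit, cells without kit, and kit with added lactate but no cells. Include the most strongly stimulated sample. Read whole-well fluorescence at roughly ten-minute intervals, and divide each well's fall from its first to its lowest later reading by that first reading. Flag falls exceeding the median plus three standard deviations of occupied, kit-free wells, then verify image alignment.

Stability with live cells clears the combination for use, whereas fading that also occurs without cells calls for another dye or kit and a live-cell retest. For fading confined to cells with kit, report its frequency, keep those wells' lactate, mark their IgG unmeasurable, and count secretors on a parallel kit-free array.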